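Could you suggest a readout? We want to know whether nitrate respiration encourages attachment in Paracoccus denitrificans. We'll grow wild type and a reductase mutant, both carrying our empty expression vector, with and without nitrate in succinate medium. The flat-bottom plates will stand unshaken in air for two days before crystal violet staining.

Your wells offer two habitats, an aerated rim and an oxygen-poor base, and a single measurement covering different contributors can conceal what any one does. Vision researchers face this when a flickering bar excites many inputs to a neuron at once: the summed response hides differences in the areas those inputs cover.

Your contributors are the rim's ring and the basal film. In Shewanella, biofilm driven by anaerobic respiration can form mainly on the base, while an empty vector can enlarge the ring until a twofold effect disappears from whole-well readings. For Paracoccus that is only a suspicion, but it could make a real nitrate response look negligible.

To find out, add both strains without plasmid, with and without nitrate. Use detachable strips, photograph the stained, dried wells sideways and from underneath, and score each region before dissolving anything. If rings are heavy or differ between strains, compare nitrate responses by imaging the bases. If they are modest throughout, whole-well readings will do.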